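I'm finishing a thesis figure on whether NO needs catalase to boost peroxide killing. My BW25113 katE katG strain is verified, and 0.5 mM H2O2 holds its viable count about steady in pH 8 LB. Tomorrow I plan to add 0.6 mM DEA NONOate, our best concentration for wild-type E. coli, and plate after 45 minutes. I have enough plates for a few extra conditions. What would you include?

That run could wrongly identify catalase as the only target. NO also sensitizes by halting respiration, which takes very little donor, whereas the excess at 0.6 mM protects enough to mask this in your mutant.

Spend your plates on 0.06 mM donor first, then 0.15 mM, keeping zero and 0.6 mM for comparison. Run each with and without 0.5 mM H2O2. Look for combined survival below the product of the separate surviving fractions. Expect it at the lower doses, even if they performed worse in wild type. If it is absent, vary both agents before concluding anything.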